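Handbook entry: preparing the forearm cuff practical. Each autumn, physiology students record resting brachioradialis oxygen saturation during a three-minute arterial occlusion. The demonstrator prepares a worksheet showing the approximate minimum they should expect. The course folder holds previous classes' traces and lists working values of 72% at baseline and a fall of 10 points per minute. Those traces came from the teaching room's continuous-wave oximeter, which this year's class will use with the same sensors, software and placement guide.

Most demonstrators would simply extrapolate from the folder's values, and that is correct here. Borrowed slopes mislead when the instrument or site changes, because reported saturation depends on the sampled tissue and algorithm. A time-domain system, for example, may fall less than half as fast as a clinical continuous-wave monitor. Our values come from the very setup the students will use.

1. Calculate baseline minus rate times duration, giving 72 − 10 × 3 = 42%. Print this as approximate, because individuals vary and the fall may slow.

2. Follow the placement guide and record fat thickness, since the muscle and its covering affect the trace.

3. Check that the finger pulse disappears after inflation. The slope alone cannot establish whether arterial flow has stopped.

4. Release at three minutes so that everyone receives the same duration. Flag readings at the monitor's limits, which can hide the minimum or overshoot.

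5. Fit the first minute's fall and compare it directly with the same interval in earlier classes' traces. No conversion is needed.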